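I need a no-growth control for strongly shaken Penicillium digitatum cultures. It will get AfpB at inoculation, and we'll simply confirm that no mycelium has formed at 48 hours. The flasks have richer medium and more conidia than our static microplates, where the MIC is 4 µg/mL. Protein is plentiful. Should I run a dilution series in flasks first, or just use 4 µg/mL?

You are taking a concentration from one format into another, which can change how strongly an inhibitor acts. AfpB does behave differently in shaken flasks, for reasons still unknown. About a sixtieth of the plate MIC can stop this fungus growing, even with richer medium and a larger inoculum. Anyone hoping to harvest treated mycelium therefore has to titrate to well below MIC/100.

But that shift only spoils an experiment that needs some growth, and yours needs none. Greater potency pushes the culture towards the very result you want, and locating the threshold wouldn't alter your control.

Skip the dilution series. Add AfpB to 4 µg/mL with the conidia, shake the flask alongside your other cultures, and inspect it at 48 hours as planned.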